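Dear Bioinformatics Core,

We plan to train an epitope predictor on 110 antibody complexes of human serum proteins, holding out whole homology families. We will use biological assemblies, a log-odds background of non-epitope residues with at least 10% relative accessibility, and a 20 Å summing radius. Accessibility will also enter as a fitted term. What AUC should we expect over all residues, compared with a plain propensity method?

Dear colleagues,

The usual concern would be inflation from related antigens appearing in both training and testing, but holding out whole families deals with that.

I am more interested in the way you take a property out of the statistics and then supply it again as a separate measurement. This assumes that the two versions are interchangeable. If the original held information that the replacement lacks, no fitted weight can bring it back.

Your cutoff takes out the compositional difference between surface and core. That is much of what a plain propensity table knows, and your metric rewards it, since buried residues count among the negatives. What remains is the much weaker difference between epitopes and other exposed patches. Accessibility is an incomplete replacement, probably because propensities summed across a region capture something that geometric exposure does not.

I would therefore expect you to fall below the plain method. As a rough guide, an unfiltered sum reaches an AUC a little above 0.7, while your cutoff would put it in the mid-0.6s. I cannot say how much of that gap will remain after refitting.

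For an all-residue score, please keep buried residues in the background. Label everything within 4 Å of the antibody as epitope and everything else as background, with no filtering or matching by accessibility. Rebuild the table inside each training fold, then refit the exposure weight, which should buy about 0.01. Finally, compare the sum, exposure and their combination on the same folds, pairing the results by family.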